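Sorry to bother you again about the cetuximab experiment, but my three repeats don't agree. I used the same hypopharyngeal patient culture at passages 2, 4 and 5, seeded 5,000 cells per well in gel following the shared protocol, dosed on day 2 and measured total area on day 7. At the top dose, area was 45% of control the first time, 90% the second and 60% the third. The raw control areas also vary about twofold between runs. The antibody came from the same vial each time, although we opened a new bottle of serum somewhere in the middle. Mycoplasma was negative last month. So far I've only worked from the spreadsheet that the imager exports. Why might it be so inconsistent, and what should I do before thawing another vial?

My best bet is that the cultures started or grew differently, since your controls vary twofold and cetuximab mainly slows growth. Before thawing anything, open the images behind the spreadsheet and compare control and top-dose wells across runs, with the analysis outlines showing. I'd consider these causes, in order:

- Uneven seeding or growth. Look for different numbers or sizes of structures, and whether the 90% run had the smallest controls, leaving little growth to inhibit. Standardise dissociation, count viable cells, keep the gel cold and remix often. Normalise each well to its own day 2 image.
- Misleading area measurements. Bubbles, debris, merged structures and cells spreading on the plastic can all distort total area. If the outlines are wrong, reanalyse all three runs with the same corrected settings, which may rescue your data.
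- Changing cell composition. Early cultures carry variable numbers of fibroblasts, which add area and can protect tumour cells. Look for spindle cells, and remove them by differential trypsinisation if needed. Your results don't follow passage order, so simple drift is less likely.
- Gel contraction, if your protocol includes collagen I. Fibroblasts can pull the gel inwards from about day 5, shrinking area and mimicking or masking a response. If you see retracted edges, try 4 mg/mL Matrigel alone and check that untreated wells last to day 7.
- The serum. Check the lot numbers and opening date, as a new bottle from the same lot is an unlikely culprit. If the lot changed, compare both side by side if you can, then reserve one. Check gel lots and any added EGF too, since EGF competes with cetuximab.

For the next attempt, use one lot of everything and a narrow passage range, such as 3 to 5. Run four to six wells per condition, fill the outer wells with PBS, and include a cell-killing control such as 1 µM staurosporine. Decide beforehand how much control growth makes a run valid, for example a doubling between days 2 and 7.

If area remains noisy, finish with CellTiter-Glo 3D on the same wells, and add a known cetuximab-sensitive line. If that line behaves consistently, the variation probably lies in your patient culture.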